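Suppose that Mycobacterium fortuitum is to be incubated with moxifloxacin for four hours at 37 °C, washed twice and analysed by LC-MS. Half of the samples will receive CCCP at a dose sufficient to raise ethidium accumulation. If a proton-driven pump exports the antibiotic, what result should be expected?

The prediction requires extrapolating an inhibitor's effect from a reporter to a second substrate. Two substrates need not respond alike, so the hypothesis can be true while the expected signal fails to appear.

Moxifloxacin may therefore rise, but it could also stay level, inviting a mistaken assignment to an ATP-driven exporter. The precedent is limited and unexplained: in M. abscessus, CCCP can raise ethidium but not linezolid, although a pump from a proton-driven family is genetically implicated. Whether moxifloxacin behaves similarly here must be tested.

A more informative experiment depletes the candidate pump for 18–24 hours, after which half of the culture is fixed in 4% paraformaldehyde for one hour. Calculate the depleted-to-undepleted accumulation ratio for each half. A pump without redundant partners should give a ratio above one in live cells and near one in fixed cells. Restoring active protein should then lower accumulation, whereas a transport-inactive version at similar abundance should leave it high.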